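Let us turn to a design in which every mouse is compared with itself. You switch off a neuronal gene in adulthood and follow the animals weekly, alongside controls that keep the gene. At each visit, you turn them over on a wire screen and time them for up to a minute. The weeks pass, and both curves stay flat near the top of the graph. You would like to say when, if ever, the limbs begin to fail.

Now picture the animal behind one of those lines. At baseline, it clambers all over the screen. Later, it might stay in one place, heels hooked and tail wound through the wire. You write down sixty both times. Repeated measurements give you statistical power, but they cannot recover a change that the score ignores.

So film each visit, and score movement, hooking and tail use. This compensation has been described in just one line, and you need to look for it in yours.

Then give the mouse a task with only one hold. Use a three-millimeter metal rod, about ninety centimeters between posts and sixty above padding. Allow three tries of a minute each. When does it fall? Can it swing its hind feet up and travel, or does it just dangle? If it reaches a post, it has succeeded.

Compare the groups on each try, with equal practice, and check that most controls get the knack. A gap tells you that motor function is impaired, though coordination may be involved as well as force. Those flat screen curves alone could never have assured you that the limbs were sound.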